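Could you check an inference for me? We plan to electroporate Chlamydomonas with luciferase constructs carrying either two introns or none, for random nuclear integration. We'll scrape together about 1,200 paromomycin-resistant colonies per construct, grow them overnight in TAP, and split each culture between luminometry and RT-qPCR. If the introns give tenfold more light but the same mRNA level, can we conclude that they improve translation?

Your inference rests on averages over cells chosen for something other than the property being measured. When few members of a mixture contribute signal, background can dominate, and different samples look alike. An assay with less background can still tell them apart.

Your colonies are chosen for resistance, and anywhere from under 5% to about 80% may express luciferase. If expressers are scarce, RT-qPCR can miss a difference that luminometry sees, probably through this dilution. You could credit translation with a gain that really comes from more mRNA.

So flat mRNA in unscreened pools wouldn't establish your conclusion. The evidence is thin and other labs' results are mixed, so check your own transformants. Grow about 160 random colonies per construct in 200 µL TAP for three days. Measure luciferase, subtract the parent's signal, and divide by chlorophyll fluorescence. If few express, expand and retest the best five per construct, then prepare DNase-treated RNA from each. Confirm that amplification is well clear of parental and no-reverse-transcriptase controls, and compare mRNA with light in those same cultures. Report this as a comparison of top expressers, alongside the fraction expressing and the unselected pools' activity.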